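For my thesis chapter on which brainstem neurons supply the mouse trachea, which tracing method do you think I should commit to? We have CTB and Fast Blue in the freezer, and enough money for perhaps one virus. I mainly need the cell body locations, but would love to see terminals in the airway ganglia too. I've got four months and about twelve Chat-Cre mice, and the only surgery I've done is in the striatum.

Commit to CTB from the trachea. It gives you the cell bodies within weeks and avoids a difficult brainstem injection. Treat the terminals as a second experiment.

1. Spend the first few weeks learning the ventral neck approach, on cadavers and then with supervision. Use wild-type mice if available.
2. In five or six mice, inject 0.5 to 1% CTB into the tracheal wall through a glass pipette, placing three or four 100 to 200 nl deposits near the dorsolateral edge, close to the ganglia. Avoid the recurrent laryngeal nerves, then blot and rinse.
3. Perfuse after five to seven days and stain for CTB and ChAT, examining the nucleus ambiguus and dorsal motor vagal nucleus.
4. In two controls, drip the same dose on the surface. Esophageal spread is the main trap, and heavy labeling in the compact ambiguus should make you suspicious.
5. By week eight, inject about 100 nl of AAV9-CAG-FLEX-tdTomato unilaterally into the mapped ambiguus region of four Chat-Cre mice, after practicing with dye. Dilute it to about 1 to 2 × 10^12 vg/ml first, since concentrated AAV here can cause sudden toxicity two to three weeks later. The safe limit is uncertain, so check weight and breathing daily. Wait four weeks, then stain tracheal whole mounts for RFP and PGP9.5 to see terminals on ganglion cells.

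Order the virus now so that delivery doesn't cost you time. If CTB labeling is sparse, fall back on 2% Fast Blue, which needs no staining but spreads more readily.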